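Force-field benchmarks are meant to tell us which set of physical rules best simulates real proteins. Run one protein repeatedly and you may get a winner with tidy error bars. But differences between proteins can exceed those between force fields, and your repeats never sampled them.

Now take MRI estimates of nerve fibre radius. You can use either the signal's average across directions or its variance. Each repeats well on rescanning, yet the two can disagree systematically, possibly because supporting cells contribute signal. In both fields, we look precise because we have frozen something influential.

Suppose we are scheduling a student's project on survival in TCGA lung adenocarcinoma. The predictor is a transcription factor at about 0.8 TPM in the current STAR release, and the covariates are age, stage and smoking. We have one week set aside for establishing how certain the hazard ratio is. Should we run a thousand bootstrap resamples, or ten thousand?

Ask what stays frozen. Every resample inherits one pipeline, just as every run inherited one protein and every rescan one formula. For a gene this faint, standard quantifications of the same patients can correlate at just 0.4 or so, perhaps because assigning a few reads differently matters so much. The hazard ratio could rise or fall enough to change our conclusion, and no bootstrap would warn us.

So spend the week as the imager would, calculating both ways. Declare STAR primary, download legacy RSEM too, and keep the shared patients. Measure the correlations and how many patients stay on their side of the median, remembering that chance gives half. Convert each source to z-scores and fit the same Cox model. Report the agreement and both hazard ratios with intervals, whichever reaches significance.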